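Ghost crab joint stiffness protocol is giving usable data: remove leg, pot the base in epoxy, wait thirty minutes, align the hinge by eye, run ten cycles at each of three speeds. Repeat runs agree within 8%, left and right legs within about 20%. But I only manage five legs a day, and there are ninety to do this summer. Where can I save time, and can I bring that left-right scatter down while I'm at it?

Your best saving is the epoxy wait, which costs two and a half hours a day, and my first suspect for the scatter is aligning by eye.

1. Stagger the potting. Make three or four interchangeable holders, so the next leg cures while you test. Keep joints wrapped in saline-damp tissue and the time since removal consistent.
2. Build an alignment jig. Use a groove and depth stop to put each hinge on the rig's axis. Before the glue sets, flex the leg to check that its tip stays in plane.
3. Try a faster adhesive if curing still holds you up. Cyanoacrylate gel with accelerator grips blotted cuticle in a minute or two. Keep both off the membrane.
4. Photograph each mount and measure the lever arm. If you convert linear force and displacement to rotational stiffness, a 5% length error becomes about 10%.
5. Script all three speeds as one run. Keep the ten cycles unless your existing data show that five give the same answer.

Trial the changes on three or four pairs, fully remounting and retesting each leg. If remounts differ nearly as much as the sides do, mounting is still the limit. If they agree near 8%, the remainder may be biological, so check it against claw handedness. Eight to ten legs a day is a reasonable target.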